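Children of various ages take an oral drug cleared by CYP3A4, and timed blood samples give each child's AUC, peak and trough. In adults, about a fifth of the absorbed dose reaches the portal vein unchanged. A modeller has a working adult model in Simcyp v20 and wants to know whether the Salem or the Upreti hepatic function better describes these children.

The dose must be absorbed, survive the gut wall and survive the liver, so AUC = dose × fa × Fg × Fh / CL.

Gut metabolism competes with passage into blood. With other factors fixed and an adult Fg of 0.2, relative gut activity r gives Fg = 1/(1 + 4r). Doubling r thus nearly halves AUC. More liver enzyme also lowers AUC, so an error in either organ can pass for an error in the other.

It follows that liver functions must be compared under one gut curve. The defaults violate this condition, since Salem carries a maturing intestine and Upreti carries no intestinal ontogeny.

Therefore, enter the gut curve explicitly and compare both livers three times, under maturing, flat and copied Upreti curves, with CYP3A5 ontogeny unchanged. An adequate pair gives FE = predicted/observed near one at every age. For each exposure measure, seek a small 10^mean(|log10 FE|) and a flat regression of FE on age. A ranking that reverses between gut curves leaves hepatic maturation unidentified.

The algebra does not say which pair wins. Evidence for Upreti in both organs is slight and conflicting, so test it on your measurements.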